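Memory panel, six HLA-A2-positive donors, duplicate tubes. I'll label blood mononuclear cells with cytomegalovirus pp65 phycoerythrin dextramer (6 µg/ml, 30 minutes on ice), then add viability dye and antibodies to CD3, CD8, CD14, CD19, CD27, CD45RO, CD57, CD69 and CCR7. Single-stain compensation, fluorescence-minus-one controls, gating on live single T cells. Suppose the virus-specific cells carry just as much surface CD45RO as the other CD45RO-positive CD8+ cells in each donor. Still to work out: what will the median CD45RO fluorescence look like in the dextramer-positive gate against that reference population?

Let's draw the cell surface at the moment the antibodies arrive. The dextramer is attached to T-cell receptors, with help from CD8, and CD45RO is a separate, very abundant molecule spread across the membrane. Half an hour on ice allows little signalling, internalisation or change in isoform expression.

Could the bulky dextramer keep the CD45RO antibody out? As a rough estimate, we have several thousand bound complexes, each shading a few hundred square nanometres. That totals a few square micrometres on a surface of a couple of hundred, or around a few per cent. The dextran is also flexible, so it makes a poor seal. To lower the median by even a quarter, it would have to hide a quarter of the CD45RO, which is implausible without close association between the two. Interference is more credible for CD3 or CD8, which sit at the binding site.

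We should also consider bright phycoerythrin spilling into the CD45RO detector, since only our dextramer-positive cells carry it. Correct single-stain compensation removes the average contribution, leaving extra spread that barely moves the median of a bright marker. The CD45RO fluorescence-minus-one tube, viewed within the dextramer gate, would reveal any remaining offset.

So, given equal surface expression, we expect essentially the same median CD45RO fluorescence in the dextramer-positive gate and the reference population. The ratio within each donor should be close to one, with ordinary staining scatter, and the staining order can stay as planned.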